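Electrical recordings are used to identify proton channels in cells. The customary criteria demand a sizeable current that reverses at the predicted voltage. Certain small immune cells carry currents so tiny that leak distorts the reversal, so valid recordings would probably be rejected. Criteria built for robust cases exclude faint ones.

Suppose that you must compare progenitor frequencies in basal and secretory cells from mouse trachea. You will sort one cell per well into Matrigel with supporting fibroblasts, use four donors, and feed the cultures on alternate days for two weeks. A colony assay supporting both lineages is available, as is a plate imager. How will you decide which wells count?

Counting organoids would also require a strong signal, and so would penalise any group whose real signals are weak.

| Recording | Culture |
|---|---|
| Current amplitude | Clone size |
| Acceptance criterion | Visible organoid |
| Small cell with real channels | Progenitor with a small clone |
| Identification by pH response and a blocker | Identification by colony formation |

A lineage making smaller clones would seem to have fewer progenitors. Mammary luminal progenitors are undercounted about twofold for this reason. Whether either tracheal lineage suffers similarly must be tested.

Note which wells show structures, then dissociate and replate every well separately, including the apparent blanks. Plate all of each small or invisible clone, and dilute large ones. Colonies from the blanks would reveal the undercount. Report frequency as colony-yielding wells divided by assayed wells, and report output separately, as each clone's colonies divided by the fraction plated.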